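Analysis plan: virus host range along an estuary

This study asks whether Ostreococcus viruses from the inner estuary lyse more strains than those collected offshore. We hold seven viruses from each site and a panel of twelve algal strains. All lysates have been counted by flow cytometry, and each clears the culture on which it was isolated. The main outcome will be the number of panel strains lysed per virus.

That outcome will be calculated twice, once from soft agarose and once from liquid, and the sites compared within each format. Liquid can miss roughly half of plate positives on poorly susceptible hosts, making a broad virus look narrow. That figure rests on limited evidence and will not be used to adjust counts. Lysis confined to liquid also occurs, though less often.

Every pair, plus reference viruses, will undergo both assays with common starters, lysates, lighting and temperature. Lawns of exponential cells in 0.15% agarose will receive duplicate 3 µl spots and be graded on day seven. Suspensions containing about 10^6 cells and 10^7 particles per ml will be judged from their full fifteen-day fluorescence curves, normalised to controls. Discordant pairs will be retested across dilutions to look for individual plaques.

Virus production, ln(final concentration / initial concentration), will form a third outcome, with gains verified by titration on the isolation host against cell-free controls. Repeatable discordance will be termed assay-dependent, and two negatives will mean no detected lysis. A site difference found in one format will be claimed only for that format.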